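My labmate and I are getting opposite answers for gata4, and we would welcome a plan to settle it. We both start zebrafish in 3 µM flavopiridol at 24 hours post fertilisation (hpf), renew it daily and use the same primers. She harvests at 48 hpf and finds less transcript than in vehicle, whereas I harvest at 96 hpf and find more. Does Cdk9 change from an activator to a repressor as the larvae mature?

Both measurements could be right without Cdk9 changing roles. Your explanation assumes that the kinase is equally inhibited on both days, and renewing the bath does not ensure that. Its mark on polymerase II, phospho-Ser2, can drop at first yet reach control levels by 96 hpf, as Cdk9 protein increases and gata4 overshoots. Feedback is a plausible reason, though tolerance or other kinases could also restore the mark.

Run one shared experiment.

First, split each clutch between drug and vehicle, and sample at 28, 48, 72 and 96 hpf for RNA and protein. Do not skip 28 hpf. Even your labmate's harvest follows a full day of exposure, which is long enough for a transcript to rebound in human cancer cells treated with other CDK inhibitors, despite persistently low phosphorylation.

Second, run blots for phospho-Ser2, Cdk9 and a loading control throughout. Total polymerase II, if you can detect it, will separate altered phosphorylation from altered polymerase levels.

Third, calculate normalised treated phospho-Ser2 over normalised vehicle phospho-Ser2 for each age. A drift back towards one suggests that the larvae have adapted. See whether Cdk9 tracks it, but give that band less weight.

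Fourth, agree to take the sign from the earliest RNA with a clearly depressed ratio. If gata4 is down there, the working conclusion is that Cdk9 promotes its expression. Your increase is then a possibly compensatory response to long treatment. Should phosphorylation remain low at 96 hpf in the relevant tissue, escape becomes unlikely, but rebound remains possible.

Fifth, perturb cdk9 genetically and confirm substantial protein loss before interpreting gata4. The drug hits several kinases, and direct regulation of this gene is unproven.

Support for this recovery is still slim, so trust the timing on your own blots. Even matching curves would not prove that returning phosphorylation caused the overshoot.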